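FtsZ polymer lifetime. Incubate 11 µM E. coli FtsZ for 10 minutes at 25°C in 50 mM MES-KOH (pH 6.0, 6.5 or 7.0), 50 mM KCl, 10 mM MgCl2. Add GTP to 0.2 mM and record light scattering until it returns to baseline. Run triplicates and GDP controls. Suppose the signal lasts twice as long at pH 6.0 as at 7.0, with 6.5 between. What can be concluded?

Your GTP releases acid as it is hydrolysed, but only about 0.2 mM. Even at pH 7.0, where MES buffers least well, roughly 6 mM remains protonated and 44 mM is available to take up acid. The shift will be about 0.02 units, and a neutralised GTP stock adds little more.

The KOH also supplies potassium, which stimulates FtsZ's GTPase and discourages bundling. Taking the MES pKa as about 6.1, total potassium is roughly 72 mM at pH 6.0 and 94 mM at pH 7.0. This favours the trend you saw, but even turnover directly proportional to potassium would give only a 1.3-fold difference, and partial saturation would give less. It probably contributes without explaining a doubling.

You can conclude that the polymers persist about twice as long in the pH 6.0 buffer, most likely mainly because of pH. Since there are only about 18 GTP molecules per subunit, the likeliest explanation is that slower turnover makes the GTP last longer. Scattering alone doesn't establish that mechanism or show that individual filaments are more stable. Measuring phosphate release would test it, and equalising potassium with KCl would refine the size of the pH effect.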